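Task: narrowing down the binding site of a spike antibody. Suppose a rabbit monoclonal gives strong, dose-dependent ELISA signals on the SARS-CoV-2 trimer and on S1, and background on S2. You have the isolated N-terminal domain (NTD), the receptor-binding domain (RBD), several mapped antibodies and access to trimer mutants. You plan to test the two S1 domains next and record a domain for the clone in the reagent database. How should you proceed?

A fragment ELISA reports whether an epitope is available on a particular preparation, which can differ from whether the fragment contains it. This matters when a blank subunit is used to dismiss the domains inside it. Some antibodies bind NTD and trimer while missing S1, though how far that extends beyond a single pair of commercial fragments is unknown. Your antibody binds both trimer and S1, so you have a positive subunit to work down from, and the usual route is right.

1. Coat NTD and RBD at matched molarity, with S1 and trimer as references. Equal masses would supply more copies of the smaller proteins.
2. Titrate the antibody across all four. Include uncoated, blocked wells and an irrelevant rabbit antibody to establish background.
3. Run a mapped antibody against each domain to show that the coated proteins are present.
4. Take the domain that gives a dose-dependent signal as your candidate.
5. Knock out candidate sites in that domain one at a time. If the antibody is glycan-reactive, start with glycan sites. Keep those whose loss lowers binding relative to the unmutated domain while a conformation-sensitive control still binds.
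6. Test the same knockouts in the trimer, because a fragment and the intact antigen can disagree.
7. Compete the antibody against mapped antibodies on the trimer. A knockout can act indirectly, so it needs this second kind of support.

There is no missing S1 signal to recover, so you have no reason to change the coating format or try another supplier's S1. Go ahead with NTD and RBD as planned, and enter the positive domain in the database when the trimer knockouts and competition agree with it.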